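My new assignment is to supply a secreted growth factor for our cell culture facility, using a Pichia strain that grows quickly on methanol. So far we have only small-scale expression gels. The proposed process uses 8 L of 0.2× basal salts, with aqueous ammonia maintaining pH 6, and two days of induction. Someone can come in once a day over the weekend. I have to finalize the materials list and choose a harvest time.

The natural first move is to run the recipe unchanged and have the weekend person watch for problems. But Saturday's sample could look perfect and Sunday's contain no growth factor at all. Proteolysis can be that abrupt in unsupplemented dilute salts, so I need prevention.

Cutting the acid also cuts the ammonia drawn in to neutralize it, leaving a cushion of merely 70 mM ammonium or so. Later additions track acid production, whether or not the cells have enough nitrogen.

Ammonium chloride goes at the top of my list. I'll weigh in 40 g, making 5 g/L, while preparing the medium, and adjust the pH afterward.

I can't assume that amount is enough. It comes from informal experience with slower strains and inductions of less than a day, and my culture may also need more phosphate, potassium and magnesium. I'll move the pilot to midweek, measure ammonium every few hours once glycerol feeding starts, and replenish it well before it runs out. The strongest intact band on a reducing gel will tell me when to stop.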